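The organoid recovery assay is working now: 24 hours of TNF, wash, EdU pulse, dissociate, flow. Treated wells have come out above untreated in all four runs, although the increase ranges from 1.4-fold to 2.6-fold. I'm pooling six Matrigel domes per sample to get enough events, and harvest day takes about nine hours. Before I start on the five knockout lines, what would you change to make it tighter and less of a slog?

Four runs in the same direction means the assay is sound, so I'd mainly shrink the harvest. Move everything into a 96-well V-bottom plate and split the day: dissociate, add a fixable viability dye, fix for 15 minutes in 4% PFA, then hold in PBS with 1% BSA at 4°C. Click and run the next day.

You may be losing many of your cells in washes. Clear the Matrigel cold, use TrypLE with DNase for a fixed time, coat plastics with BSA, and spin fixed cells at about 800 g. Around 5,000 live singlets is plenty, so compare two domes against six once, and turn any savings into triplicates.

For tighter numbers, standardize fragment size, seeding density, days since passage and time since feeding. Use single-use TNF aliquots, one Matrigel lot and an exactly timed pulse, typically 10 µM for an hour. Look at your raw percentages too, since a wandering untreated baseline could explain much of that range.

Run the knockouts in manageable batches, each with the parental line and matched untreated wells, for at least three independent runs. Test the genotype by treatment interaction on log values, with run as a block. If a line grows too poorly for flow, image EdU in intact organoids alongside the parental line.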